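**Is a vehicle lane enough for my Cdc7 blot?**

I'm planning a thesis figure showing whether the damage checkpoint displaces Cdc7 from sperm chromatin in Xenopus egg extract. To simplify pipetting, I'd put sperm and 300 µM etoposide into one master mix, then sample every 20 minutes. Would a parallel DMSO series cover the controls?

**Best answer:** You need more, because DMSO can't tell you which effects involve the checkpoint. In egg extract, that mix makes abnormally small nuclei with reduced chromatin Cdc7, and Cdc7 remains down even with the checkpoint blocked. Experience is mixed between labs, so see what yours does.

Split the mix and add drug either immediately or after 30 minutes, with or without the checkpoint inhibitor caffeine at 5 mM. Compare Cdc7, nuclear size and a checkpoint marker. If only immediate addition causes the trouble and delayed addition still turns the marker on, build your figure around the delay.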